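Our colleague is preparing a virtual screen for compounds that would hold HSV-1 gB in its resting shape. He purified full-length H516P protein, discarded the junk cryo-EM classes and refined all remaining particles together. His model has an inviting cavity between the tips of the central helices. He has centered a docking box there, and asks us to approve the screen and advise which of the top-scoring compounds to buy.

Docking into a proline-stabilized structure is routine, but here it probably targets the wrong state. Resting, closed gB has straight central helices, as postfusion gB does. H516P disfavors both and leaves a primed intermediate with splayed, kinked tips. His cavity may vanish on closure, so even excellent scores would say little about holding gB shut. Postpone the purchase and rebuild the target.

1. Clone wild-type residues 31–904 after a signal peptide and an N-terminal affinity tag. Preserve the membrane-proximal region, which grips the fusion loops, and the tethering helix near residues 90–105, which connects neighboring protomers.

2. Express it in human suspension cells and extract with DDM/CHS at pH 8. Plan on about eight particles in ten being closed.

3. Separate the postfusion rods, then subclassify the compact particles in 3D and count every state. Closed trimers have a sealed apex and tightly packed, straight helices. Primed trimers look cracked from above and have weaker tethering-helix density.

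4. If later compound complexes require a uniform sample, make S392C/A527C without proline. This ties domain II to the central helix in the closed arrangement. Q532C is no substitute, because it lies where the loop moves on opening.

5. Compare any mutant with the wild-type structure, ideally including an existing virion-derived map. Binding by a “prefusion-specific” antibody is insufficient, since both compact states may share its epitope.

6. Search for pockets in the closed wild-type model, as the disulfide deforms the loop around 392. Superpose the H516P model to see whether the original cavity survives. Dock into sites present in the closed state, and choose compounds from that ranking.

The expected proportions come from limited work in detergent, and particle counts can miss aggregated postfusion protein, so he should also inspect his size-exclusion profile. Whether priming is an obligatory fusion step remains unsettled, and any hit will need a functional test.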